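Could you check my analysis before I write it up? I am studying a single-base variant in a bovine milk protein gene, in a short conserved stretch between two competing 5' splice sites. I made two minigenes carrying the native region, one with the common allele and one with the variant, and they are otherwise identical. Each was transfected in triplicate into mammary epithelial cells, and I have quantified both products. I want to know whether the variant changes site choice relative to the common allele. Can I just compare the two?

Intronic regulatory motifs are so short and numerous that almost any reference sequence might contain one. That causes trouble when a supposedly neutral insert stands for zero activity, because a reference that suppresses the proximal site makes equally active candidates look inert.

Your reference is the common allele, and the difference from it is exactly what you want to measure. Any regulatory activity it has belongs in the comparison. Go ahead with your two constructs, with no need for unrelated control inserts.

Calculate distal / (distal + proximal) for each transfection. Subtract the common allele's mean from the variant's mean, and compare the groups with a two-sample t test, for example at p below 0.01. Show the individual values and give the difference with its confidence interval. A positive difference means that the variant shifts splicing toward the distal site.

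If the alleles agree, report that the substitution caused no detectable change. Either way, limit the conclusion to this minigene in these cells, since the native gene may behave differently.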